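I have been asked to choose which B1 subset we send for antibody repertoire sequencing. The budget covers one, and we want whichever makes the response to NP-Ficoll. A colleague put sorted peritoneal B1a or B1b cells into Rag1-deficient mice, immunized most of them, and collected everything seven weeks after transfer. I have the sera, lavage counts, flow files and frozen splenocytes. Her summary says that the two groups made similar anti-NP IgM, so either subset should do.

Mice given B1a cells can hold plenty of B1b cells weeks later, whereas mice given B1b cells tend to stay mostly B1b. Similar titers could therefore come from CD5-negative cells in both groups, and I could end up sequencing the wrong population. Dividing by total B cells would only lump the subsets together again. What I need most is two separate counts for every animal.

First I will match each serum to its own lavage. I will gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and only then split on CD5, placing the boundary with the staining control and intact wild-type cells. Each count is live lavage cells multiplied by that subset's fraction of live cells. I want those counts plotted by group before I interpret any titers.

Next I will confirm anti-NP IgM and measure total IgM to see whether the grafts function. I will plot anti-NP against each count, color by group, and calculate Spearman correlations. I must also look within groups, because a gap between them can create a pooled trend. Given enough mice and counts that are not strongly correlated, I can fit log(anti-NP IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Otherwise I will just describe the plots.

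If the phenotypes held, her comparison stands. If titers follow B1b counts in both groups, I will favor B1b, unless total B1 number predicts them equally well, which would suggest engraftment.

Responders move to the spleen and may lose CD5 on activation, so I will also count splenic antibody-secreting cells and inspect the unimmunized recipients. Without congenic or allotype-marked donors, I cannot tell conversion from outgrowth.

The evidence for this drift is thin and other labs' results are mixed, so I need to see it in our own files before it changes the order.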